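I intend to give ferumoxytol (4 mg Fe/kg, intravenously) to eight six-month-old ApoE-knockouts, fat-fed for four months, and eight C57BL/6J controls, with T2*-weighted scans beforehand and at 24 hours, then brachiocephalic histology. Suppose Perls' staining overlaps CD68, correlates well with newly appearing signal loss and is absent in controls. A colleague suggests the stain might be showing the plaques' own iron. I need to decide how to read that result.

Perls' stain detects ferric iron whatever its origin, so I can see your colleague's point. Brachiocephalic plaques in these mice can bleed, leaving haemosiderin in CD68-positive macrophages. The overlap alone therefore can't identify the source, and neither can the negative controls, which have no plaques.

But how much native iron would that explanation need? It would have to supply most of the staining and also track signal loss that appeared within a day of injection. Old deposits would already have been dark at baseline, and fresh bleeding across several mice in that particular day is implausible, besides needing a few days to yield haemosiderin. Old iron could happen to lie where particles accumulate, but at six months I'd expect sporadic deposits, more likely to add scatter than to produce a good correlation. Macrophage uptake of ferumoxytol explains the location, timing and correlation together.

I would read the staining as predominantly ferumoxytol in plaque macrophages, allowing for a minor endogenous contribution. I'd show your colleague the baseline scans and check adjacent sections for haemorrhage. Uninjected, matched ApoE-knockouts would quantify the background if you need that figure, but the main interpretation stands.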